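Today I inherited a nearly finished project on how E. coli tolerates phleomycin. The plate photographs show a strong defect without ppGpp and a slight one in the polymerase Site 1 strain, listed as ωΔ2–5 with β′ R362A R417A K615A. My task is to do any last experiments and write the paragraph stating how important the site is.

I am tempted to write "a minor contribution," but nothing here shows that the site is dead. Sorting the elongation-complex contacts into base, sugar and phosphate groups exposes the difficulty. These changes fall mainly on phosphate contacts. I619 can still pack against guanine, and D622 and Q623 can still recognize its edge.

The missing strain is therefore β′ K615A I619A D622A Q623A with ω untouched. I expect it to be almost as sensitive as cells lacking ppGpp, which would reverse my paragraph.

I also need direct evidence of lost binding. I'll mix increasing amounts of purified elongation complex with 0.1 µM radiolabeled ppGpp and measure the bound fraction on nitrocellulose spots, stopping at 12.5 µM to avoid precipitation. Wild type and both alleles go in, since leftover binding by the old one is only a suspicion.

After that comes a fresh phleomycin series, including the new allele in a ppGpp-null background. Extra killing there would warn me of a separate polymerase defect. The paragraph waits until those results are in.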